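A microbiologist would naturally assume that Listeria isolates with identical typing bands share a serotype. Yet some 4b and 1/2a strains have lost or acquired the genes that the PCR detects, while keeping their surface antigens. They swell the 1/2b count until serology or genome comparison exposes them.

A cell biologist might equally trust a sorting recipe for spinal cord glial progenitors. In embryonic rat dorsal forebrain, however, most cells that satisfy it are neurons, as a separate neuronal stain reveals. Each rule was exclusive only among the candidates originally surveyed.

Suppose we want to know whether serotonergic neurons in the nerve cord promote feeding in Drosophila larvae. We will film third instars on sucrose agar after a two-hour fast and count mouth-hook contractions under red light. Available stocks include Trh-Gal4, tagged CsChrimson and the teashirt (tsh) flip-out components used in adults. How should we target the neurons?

Borrowing the adult intersection would carry a selection rule into a new set of candidates. Any newcomers that qualify will lend their properties to the intended group.

| Case | Rule | Intended | Also admitted |
|---|---|---|---|
| Listeria | Band pattern | 1/2b | Some 4b and 1/2a |
| Forebrain | Surface profile | Progenitors | Neurons |
| Larva | Trh plus tsh | Cord neurons | Possibly brain neurons |

Feeding driven from the brain could thus be assigned to the cord.

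In adults, the flip-out is known to include a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons, with SEL positions suggesting sugar-responsive cells. Longer sips in starved adults must be ascribed to the combined cord, SEL and PLP population until these are tested apart.

Larvae may differ, so treat the flip-out as a candidate. Image the effector with serotonin co-staining in several larvae of the test genotype, counting cells in the brain lobes and subesophageal zone. Name every labelled group in your conclusion. If any lie outside the cord, remove their expression, verify its loss and retest before claiming a cord effect.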